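An error estimate covers only the things that were allowed to change. Hold an influential choice constant, and a result can look far firmer than it is.

Anatomists encounter this when predicting a third molar's size from the two before it. The same teeth can exceed the prediction in length and fall short in area, since width follows its own course along the jaw. An interval calculated for length gives no warning.

Chemists encounter it when several simulations of a circular peptide agree on the wrong fold. Every run faces the same obstacle to rearranging its backbone, so rerunning the protocol reproduces the error. A different protocol can expose it.

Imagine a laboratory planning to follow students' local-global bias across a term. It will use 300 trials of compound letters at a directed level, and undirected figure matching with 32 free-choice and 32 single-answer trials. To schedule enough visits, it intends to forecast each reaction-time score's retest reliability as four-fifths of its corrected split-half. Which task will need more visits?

The constant here, like the tooth measure or simulation protocol, is the sitting. Split-halves contain no information about change between sittings, and a uniform discount assumes that both tasks suffer equally. The laboratory would probably allot too few visits to the letters.

As it happens, stability differs enough to invert the ranking. Directed bias can have split-halves above 0.7 and retest at 0.3-0.4, probably through short-lived states. Matching reaction times, on limited evidence, can pair a split-half near 0.4 with retest near 0.7. With at most eight trials behind each half's medians, even the corrected figure is no dependable ceiling.

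Draft the schedule assuming 0.3-0.4 for letters and, tentatively, 0.6-0.7 for matching. Then pilot two sessions, bootstrap participants, and fix the number of visits from each task's own retest interval.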